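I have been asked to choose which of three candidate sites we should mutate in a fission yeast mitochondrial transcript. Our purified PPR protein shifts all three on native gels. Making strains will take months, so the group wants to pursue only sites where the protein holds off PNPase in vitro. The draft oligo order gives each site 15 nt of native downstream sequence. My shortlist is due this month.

Those tails could make me discard a good site, because PNPase can load there and digest through bound protein. I will instead end each RNA 0–1 nt after its site, with a 3′ hydroxyl, and score full-length survival against a protein-only lane. BSA and nonbinding RNA controls should show degradation. Boundaries can wait for separate tailed RNAs and Dis3.

The evidence comes from one protein and labs disagree, so I will check a tailed version alongside. Protection earns a site its place on my shortlist, but stabilization in cells still needs testing.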